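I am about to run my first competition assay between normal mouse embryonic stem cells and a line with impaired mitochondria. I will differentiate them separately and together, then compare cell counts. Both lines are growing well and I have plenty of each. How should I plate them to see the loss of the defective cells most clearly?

Most people seed heavily to intensify competition, yet crowding tends to protect defective cells. Killing requires external L-proline to repress their protective stress response, and dense cultures probably deplete it.

Start sparsely, near 20,000 total cells/cm² in both mixed and separate cultures, and supply fresh medium containing about 0.2 mM proline daily. On days three and four, score elimination as 1 − (mutant fold expansion together / mutant fold expansion apart). If it is weak, seed fewer. Findings vary between groups, so also test half and twice that density, checking that monocultures remain healthy.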